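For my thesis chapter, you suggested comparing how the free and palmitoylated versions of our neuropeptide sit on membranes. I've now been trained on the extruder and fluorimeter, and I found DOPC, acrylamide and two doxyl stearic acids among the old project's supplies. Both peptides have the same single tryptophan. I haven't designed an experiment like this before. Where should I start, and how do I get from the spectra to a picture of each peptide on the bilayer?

Start by measuring binding, because unbound peptide distorts depth comparisons. For each peptide:

- Titrate 2 µM peptide with 100 nm DOPC vesicles up to 1 mM. Excite at 295 nm, scan 310 to 420 nm and subtract vesicle blanks. A blue shift from about 350 nm suggests insertion, and its plateau indicates complete binding. Without one, check binding with the membrane dye di-8-ANEPPS, since anchoring can leave tryptophan in water.
- Add 0 to 0.2 M acrylamide, with and without saturating lipid. Plot unquenched/quenched intensity against concentration, correcting for dilution and acrylamide absorbance. Shallower slopes mean more shielding.
- Compare vesicles containing 10 mol% of either doxyl (usually 5- and 16-) with plain DOPC. If both quench, the stronger usually lies nearer the tryptophan. Quenching by 16-doxyl alone gives no depth, because it may be looping up to a surface tryptophan. Rely then on acrylamide and the spectra.

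Sketch each tryptophan as exposed, interfacial or buried, according to where the results agree. If the free peptide barely binds and is cationic, try 20% DOPG for both.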